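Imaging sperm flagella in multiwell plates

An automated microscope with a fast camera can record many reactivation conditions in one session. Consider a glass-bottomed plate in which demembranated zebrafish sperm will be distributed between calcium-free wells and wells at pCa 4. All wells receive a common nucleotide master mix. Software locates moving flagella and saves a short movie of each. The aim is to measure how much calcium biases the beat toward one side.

Most workers would first make the master mix with millimolar ATP, or adjust it until the calcium-free wells look lively. Either choice can leave nothing to record in calcium. Higher ATP produces faster beating in fewer sperm, and at pCa 4 as little as 150–200 µM can prevent beating while some control cells continue. Software that saves only moving flagella conceals the loss. ATP must therefore be selected in the calcium wells, with motionless cells counted.

Prepare a base of 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40. Demembranate the sperm in 20 volumes of base with 0.1 mM EGTA, store them on ice, and use them within the hour.

Next, run a pilot plate. Dilute the sperm into 10 volumes of base, assigning 50, 100, 150 and 200 µM ATP to four columns. Give one row 0.1 mM EGTA and another 0.1 mM CaCl₂, which is nominally pCa 4. Add 50 µM ADP everywhere, since it makes frequency more uniform. Score whole fields for the proportion beating, and record frequency separately. **Use the ATP level with the most steadily beating cells in the calcium row for every later well.** Expect this to be near 50 µM, and accept the slower beat.

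For the measurement, film head-attached cells with free tails at about 100 frames per second. Trace at least five frames covering one cycle, pool the tangent angles θ, and fit θ(s) = κs + b against arc length s. Asymmetry is |κ|. Residuals should swing evenly about zero; if they are skewed, analyze flagellar regions separately. Normal sperm beat almost symmetrically in EGTA and more slowly and asymmetrically in calcium. Report the proportion beating too.

The ATP limit rests on little evidence and has no established mechanism, so repeat the pilot for any new buffer or species. The frequencies are far below those of intact sperm and are not physiological.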